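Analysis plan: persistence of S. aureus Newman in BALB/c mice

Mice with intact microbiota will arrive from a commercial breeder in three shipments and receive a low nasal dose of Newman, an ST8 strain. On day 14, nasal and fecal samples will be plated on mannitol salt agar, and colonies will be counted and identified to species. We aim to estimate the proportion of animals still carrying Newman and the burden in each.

Strain attribution. A mouse will count as colonized only after typing finer than MLST. Commercial mice can carry resident ST8 S. aureus that may exclude the inoculum, leaving every culture positive even if Newman is absent. The frequency of such carriage is not established, so we will measure it locally.

Baseline. Each shipment will have nonlethal nasal and fecal cultures before dosing, regardless of earlier clean deliveries. Isolates will be frozen and cages containing carriers excluded. Separately caged shams from each shipment will be followed to reveal missed carriage.

Typing. We will sequence spa from the stock, all baseline isolates, and 14 random colonies per animal. The chance of missing a strain at frequency f among n colonies is (1 − f)^n, or about 4% here for a 20% minority. Mismatches will be scored as other strains. Matches will require whole-genome comparison if any baseline or sham isolate shares Newman's spa type.

Outcomes. We will report the proportion with confirmed Newman, and estimate burden as total CFU times the matching fraction.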